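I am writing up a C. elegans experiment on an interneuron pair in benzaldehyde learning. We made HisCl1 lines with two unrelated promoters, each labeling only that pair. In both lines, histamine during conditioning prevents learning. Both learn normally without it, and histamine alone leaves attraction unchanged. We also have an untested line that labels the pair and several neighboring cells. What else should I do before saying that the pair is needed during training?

You can go ahead with that conclusion. Selective lines mislead when they show no defect, since other neurons may be masking the cell's contribution. That is when it pays to silence a wider set and then spare the candidate. Your two independent, specific drivers already block learning, so there is no hidden effect to uncover, and the third line can stay frozen. Run the usual two-way ANOVA for each line, report the odor-by-histamine interaction with your controls and expression scoring, and limit the claim to this odor and protocol.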